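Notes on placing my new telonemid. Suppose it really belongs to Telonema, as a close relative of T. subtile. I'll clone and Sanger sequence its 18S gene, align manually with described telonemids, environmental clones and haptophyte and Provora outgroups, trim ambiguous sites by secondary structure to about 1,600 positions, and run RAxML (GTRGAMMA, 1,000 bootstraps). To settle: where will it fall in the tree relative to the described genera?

Let's start with what this method needs. Ribosomal trees were worked out on genes that align reliably, whose copies within a genome are nearly identical, and whose rates and base composition are reasonably similar across taxa. GTRGAMMA handles rate differences among sites, but extreme lineages, such as microsporidia, can mislead it. Telonemids have fairly conventional 18S genes, and we have no reason to expect our isolate to be an exception.

Could trimming leave too little signal, so that it looks like a separate lineage? We would have to lose nearly all the substitutions uniting Telonema. Yet we keep about 1,600 of roughly 1,800 positions, and the described genera are distinguishable with this gene. Removing variable sites mostly makes close relatives look more alike, so we might lose resolution between species, but we would hardly create a long, separate branch. The familiar weakness of 18S concerns much deeper relationships.

We might also worry that haptophytes and Provora are distant enough to misplace the root. That could rearrange the deepest telonemid splits, but pulling apart two close relatives would require the root to land among their short branches, which is unlikely.

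So we expect the isolate to fall within Telonema, sister to T. subtile or in a small cluster with it and related environmental clones, apart from Lateronema and Arpakorses. Bootstrap support for that grouping should be good, even if the order among its nearest sequences and among the genera is less certain. The plan is suitable for this placement.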